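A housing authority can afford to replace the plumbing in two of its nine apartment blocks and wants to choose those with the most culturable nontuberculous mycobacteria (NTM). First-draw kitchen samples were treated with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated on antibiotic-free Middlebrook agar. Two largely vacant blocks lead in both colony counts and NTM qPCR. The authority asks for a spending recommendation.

The recommendation must wait until the colonies have been identified. CPC only thins out competing bacteria, and stagnant plumbing can hold enough for the survivors to dominate a plate. NTM may make up under a tenth of colonies there, against three quarters or more at cleaner taps, which can reverse a ranking. Agreement with qPCR settles nothing, because stagnation can raise NTM and competitors together.

Measure heterotrophic plate counts and disinfectant residual in first-draw and flushed water. Thousands of heterotrophic CFU/mL are a warning, although no threshold is validated. Randomly pick at least 10% of each sample's Middlebrook colonies and identify them by MALDI-TOF, using bead beating, a mycobacterial library and a positive control. Then calculate, separately for each sample:

Adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

Rank the blocks again, showing both counts and the number analyzed. If a vacant block drops while its qPCR stays high, flag its culture as compromised, since competitors can mask NTM. Resample it with antibiotic-containing medium in parallel, checking recovery, before denying it funding.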